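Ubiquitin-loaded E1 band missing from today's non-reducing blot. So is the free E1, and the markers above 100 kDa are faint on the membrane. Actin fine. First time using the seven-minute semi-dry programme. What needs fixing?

The transfer needs fixing. Seven minutes was probably too short for E1 at about 120 kDa, which explains losing both forms and the large markers while actin transferred well.

Go back to your previous method, or use the high molecular weight programme for 10 to 15 minutes. If that falls short, wet transfer at 100 V for 90 minutes, kept cold, in Tris-glycine with 10% methanol. An 8% or gradient gel helps too.

Coomassie stain today's gel if you still have it, as large proteins left behind will confirm the cause. Rerun the samples without reducing agent, and check the region above 100 kDa with Ponceau before adding antibody.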